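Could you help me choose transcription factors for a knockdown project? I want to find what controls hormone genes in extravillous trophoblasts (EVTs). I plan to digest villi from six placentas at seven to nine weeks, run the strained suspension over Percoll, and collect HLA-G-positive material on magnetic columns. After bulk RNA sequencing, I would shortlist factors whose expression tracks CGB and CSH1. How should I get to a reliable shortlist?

First establish whose hormone transcripts you would be ranking against. Pieces of syncytiotrophoblast can come through straining, Percoll and HLA-G selection, bringing abundant CGB RNA. If their share varies between placentas, syncytial transcription factors could track CGB closely and send you after the wrong targets.

Before lysing each eluate, stain a little with Hoechst and score roughly 600 objects. Syncytial pieces measure about 25–80 µm and hold 5–15 nuclei in a shared cytoplasm, unlike clumps of separate cells. A count of zero puts them under about 0.5%, though CGB still deserves caution.

Where they appear, collect the smaller, single-nucleus cells by pipette under a microscope. Check for strong HLA-G and MMP2, then compare their CGB with that of whole eluate by qPCR. Don't judge contamination from CSH1, which EVTs can express themselves.

If the pieces inflate CGB, separate by size before sequencing. Picking is unproven at bulk scale, so with too many to pick, try a strainer of about 20 µm and recount both populations. Build your shortlist only from preparations that pass these checks.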